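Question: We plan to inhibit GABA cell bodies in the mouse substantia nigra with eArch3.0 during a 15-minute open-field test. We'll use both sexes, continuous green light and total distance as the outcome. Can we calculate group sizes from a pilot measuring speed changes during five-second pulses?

Best answer: That calculation extends a brief response over a long exposure, during which responses often weaken. In zebrafish larvae, a kinase's target can regain its phosphorylation despite daily replacement of the inhibitor, possibly through feedback. If your neurons recover under steady light, the pilot will exaggerate the session's effect and your groups will be too small.

Next door, in VTA GABA neurons, eArch3.0 inhibition can wane within a minute, while eNpHR3.0 can work for 30 minutes. The reason is unknown and reports are mixed, so treat this as something to test in the nigra. Pilot eNpHR3.0 alongside Arch at about 10 mW, recording firing for all 15 minutes and comparing with light-off periods of similar movement. Keep an opsin whose late suppression matches its early suppression, then calculate group sizes from full-length sessions.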